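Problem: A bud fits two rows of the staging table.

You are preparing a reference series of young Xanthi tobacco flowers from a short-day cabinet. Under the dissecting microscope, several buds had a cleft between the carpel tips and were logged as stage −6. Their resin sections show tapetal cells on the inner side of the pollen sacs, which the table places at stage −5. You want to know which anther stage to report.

Solution: Score the anther and the carpels separately within each bud, and report the anther anatomy that the section shows. Give inner tapetum, outer tapetum and carpel fusion their own columns. Judge fusion in sections, since tips that look joined may retain separate epidermises. Measure pistils shorter than 3 mm in sections too, then plot every column against pistil length. Keep the conflicting buds, because they show which markers are unreliable.

Cause: Carpel closure is slow enough to span more than one anther stage. Under short days, the inner tapetum arrives about two days ahead of fusion, while the outer tapetum appears around fusion itself. Staging by the cleft can therefore make anthers seem about one stage younger than they are.

Check: If open carpels occur both before and after inner tapetum appearance on your plot, stop using them to predict it. Nearly meeting tips usually accompany an inner tapetum alone, whereas carpels just starting to arch may precede it. Support for this sequence is limited to one cultivar, so repeat the plot whenever genotype or growing conditions change.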